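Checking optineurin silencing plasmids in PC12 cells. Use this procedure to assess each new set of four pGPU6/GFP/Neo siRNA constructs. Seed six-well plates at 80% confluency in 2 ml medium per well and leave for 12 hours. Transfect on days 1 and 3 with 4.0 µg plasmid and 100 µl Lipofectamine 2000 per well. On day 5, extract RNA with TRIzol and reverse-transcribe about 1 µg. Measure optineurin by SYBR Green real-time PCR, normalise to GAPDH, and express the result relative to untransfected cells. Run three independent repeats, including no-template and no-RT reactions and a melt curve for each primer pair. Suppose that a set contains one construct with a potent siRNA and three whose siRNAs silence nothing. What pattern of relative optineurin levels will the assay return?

On paper, I would expect one low value and three near 1. That requires the transfected cells to remain comparable with the untransfected reference, so I need to look at what they receive.

The usual amount of Lipofectamine 2000 for 4 µg of DNA in a six-well plate is about 10 µl. Here it is 100 µl, roughly ten times as much, making up about 5% of the medium, and it is given twice. Cationic lipid damages membranes, and a few times the usual dose is often toxic. At 25 µl per µg of DNA, much of it will be free excess. I would expect extensive death and detachment in all four transfected groups, whatever their sequence.

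Would normalisation rescue the measurement? GAPDH corrects for RNA input, but not for altered expression in stressed survivors. Optineurin responds to inflammatory and stress signalling, and GAPDH can shift too. A twofold change in their ratio is plausible and would be enough to mimic or conceal knockdown. The untransfected cells experience none of this, and the no-template, no-RT and melt-curve checks cannot reveal it. The survivors may also be mainly cells that took up little plasmid, which would dilute real silencing.

So I would not expect a clean pattern of one low and three normal. The likeliest outcome is sparse wells, poor RNA yields and erratic ratios, with the three inactive constructs tending to shift together in a direction I cannot predict. The potent one might rank lowest, but could be obscured. I would check whether 100 µl is a transcription error, titrate around 10 µl, and express results relative to a non-targeting pGPU6/GFP/Neo construct transfected identically. After confirming viability and the GFP-positive fraction, and enriching if that is low, I would expect three values near 1 and one clearly below.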